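Gene deletion in mycobacteria is meant to reveal which genes a cell needs for growth. A gene that can be deleted only after a spare copy is added is often called essential. Yet cells may grow almost normally without either copy, possibly because the spare merely helped mutants through the selection procedure.

Fungal geneticists estimate cell fusion by counting colonies that inherit both parents' drug resistances. Some mutants fuse normally but yield few colonies, probably because the fused cells stall or die. In both methods, an event is counted only if something further succeeds.

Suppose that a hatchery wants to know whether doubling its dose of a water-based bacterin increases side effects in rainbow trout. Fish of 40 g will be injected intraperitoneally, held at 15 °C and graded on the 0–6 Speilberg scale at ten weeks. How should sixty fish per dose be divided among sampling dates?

Any schedule depends on whether one lesion needs another in order to be counted. If it does, lesions that occur alone are lost, however large the sample. Here pigmentation corresponds to the viable mutant or fused cell, and adhesion to the colony. The Speilberg scale mainly grades adhesions and admits pigment only at grades 5–6. Trout develop pigment without adhesions, even after plain bacterin, so unequal doses could look equally harmless.

Sample half the fish at three weeks and half at ten, since limited evidence suggests that bacterin-associated pigment fades. Include uninjected and buffer-injected controls on both dates. Alongside the Speilberg grade, score pigmentation and adhesions separately from 0 (none) to 3 (extensive), comparing groups within each date. All these scores miss fluid and microscopic fibrin. Therefore record distension before opening each fish, note any fluid inside, and fix the injection site, anterior kidney, spleen, liver and heart for fibrin staining with martius scarlet blue.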